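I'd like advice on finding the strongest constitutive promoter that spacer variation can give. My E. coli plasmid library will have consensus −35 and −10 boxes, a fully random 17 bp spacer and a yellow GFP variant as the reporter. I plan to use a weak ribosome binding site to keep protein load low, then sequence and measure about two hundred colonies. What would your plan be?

Your measurements will come only from variants that make it through cloning, and with this design those are a skewed set. Expect most to carry the extended −10 motif, with dim clones enriched as well as bright ones, so comparing them hides the bias. That is established for mVenus on p15A, so check your own construct. Don't count on weak translation to protect it.

Clone the same pool without boxes, and a 15 bp spacer library, matching DNA amounts and competent cells. Count colonies, sequence clones from all three, and compare motif frequencies at each position with the controls and chance.

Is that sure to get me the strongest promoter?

No. It detects skew but restores nothing. A ceiling could reflect lost variants or a real limit on transcription. Repressing transcription until measurement is worth trying but unproven, so accept it only if yield and composition approach the controls.

If the three libraries agree, analyze normally. If only your main library is skewed, treat it as selected and report your best value as a lower bound.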